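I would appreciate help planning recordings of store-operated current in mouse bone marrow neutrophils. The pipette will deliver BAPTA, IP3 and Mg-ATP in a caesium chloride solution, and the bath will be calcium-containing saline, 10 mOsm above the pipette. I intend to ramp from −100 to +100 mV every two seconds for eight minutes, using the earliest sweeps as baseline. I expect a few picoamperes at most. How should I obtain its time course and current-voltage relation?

Change the solutions before you start. Under these conditions neutrophils develop a swelling-activated anion current, and your extra 10 mOsm will not prevent it. Expect tens of picoamperes or more at the top of the ramp by five minutes. Because it appears after your baseline sweeps, you would count it as part of the response. Amphotericin perforated patch keeps it essentially absent, but would not admit BAPTA or IP3, so begin with conventional recording.

First, exchange the bath chloride and most pipette chloride for gluconate, adjusting calcium for binding. This only reduces the problem, since the channel's permeability to gluconate is around a sixth of that to chloride.

Second, make the pipette solution up to a normal ionic strength of 154 mM. At one-third of that, the unwanted current roughly quadruples.

Third, include 100 µM NPPB in the bath. It inhibits this current in chloride solutions; pairing it with gluconate is working practice that has not had a controlled test. Verify that it leaves your store-operated current intact before relying on it.

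Fourth, drop the blocker only after a blank run. In several cells, replace permeant cations in the gluconate solutions with NMDG, preserving osmolarity and ionic strength. Add enough zinc to leave 100 µM free after gluconate binding, which suppresses proton current. Apply your ramps from break-in for all eight minutes. Any growth tells you that something contaminates the record, without saying what.

If that growth is trivial beside the expected signal, work without NPPB. If it is appreciable, run NPPB against vehicle and keep it if the added current disappears. Should it fail, or inhibit your signal, switch to perforated patch and empty the stores with bath thapsigargin, watching for current from spontaneous NADPH oxidase activity.

Then take the time course and current-voltage relation from the configuration that passes.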